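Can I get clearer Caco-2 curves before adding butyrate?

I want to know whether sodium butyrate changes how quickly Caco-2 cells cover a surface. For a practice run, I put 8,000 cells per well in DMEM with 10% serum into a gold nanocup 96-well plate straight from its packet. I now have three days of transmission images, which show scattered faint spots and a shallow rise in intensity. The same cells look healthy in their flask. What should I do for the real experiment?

Coat the gold with polyethyleneimine (PEI) and raise the seeding to 20,000 cells per well. Faint spots are what you would expect from a few cells gripping weakly, since only the part of a cell lying against the sensor registers. PEI's positive charge promotes spreading, and it tends to give Caco-2 firmer attachment and a larger response than serum on bare gold, collagen IV or poly-L-lysine. Even 10,000 cells usually leave the signal sparse, while 20,000 steady it.

Incubate sample and blank wells with 50 µL of sterile PEI at 100 µg/mL for two hours at 37°C, then remove the toxic unbound polymer with two sterile water rinses. Take your baseline afterwards, in warm medium containing the relevant butyrate dose, because coating and medium both shift refractive index. Seed in 100 µL of that same medium and capture frames every 15 minutes for 72 hours.

The benefit varies between labs, so measure it against a few uncoated wells. Treat some of those with butyrate too, since nobody should assume that PEI leaves attachment effects unmasked.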